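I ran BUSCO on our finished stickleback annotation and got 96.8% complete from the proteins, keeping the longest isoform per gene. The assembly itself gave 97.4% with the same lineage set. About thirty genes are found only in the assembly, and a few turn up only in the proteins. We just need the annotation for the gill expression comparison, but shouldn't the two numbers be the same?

No, they needn't match, and a gap of 0.6 percentage points is a very good result. Your annotation has captured nearly all the conserved genes detectable in the assembly, and I'd go ahead with it.

The two runs search different things. In genome mode, BUSCO builds its own gene models, using miniprot, MetaEuk or AUGUSTUS depending on the version and settings. In protein mode, it scores only the models you supply. Genes found only in the assembly are usually ones your annotation missed, split or truncated, or ones sitting near a score or length cutoff. Occasionally the longest isoform is also a poorer match than a shorter one. Those found only in the proteins are cases where your pipeline built a better model than BUSCO's quick prediction, so some disagreement in both directions is expected.

For the gill comparison, it matters more whether your reads land in annotated genes. Look at the assignment summary from featureCounts or your equivalent when you do the counting. Roughly 70% or more of uniquely mapped reads assigned is typical for good poly(A) libraries, and the rate should be similar between groups. If it is much lower, check the strandedness setting first, then look for missing 3′ UTRs, which matter especially with 3′ tag sequencing. Use the full annotation with all isoforms for counting, and summarise by gene.

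It is also worth ten minutes in a genome browser with any genes your conclusions will depend on. For a salinity study, for example, I'd look at the Na+/K+-ATPase alpha subunit paralogues, since merged or closely similar copies can distort counts and a single-copy benchmark says little about them. You can skim the descriptions of the thirty in the assembly run's full_table.tsv, but only repair one if it bears on your question. In the methods, report both scores with the BUSCO version, lineage set and mode.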